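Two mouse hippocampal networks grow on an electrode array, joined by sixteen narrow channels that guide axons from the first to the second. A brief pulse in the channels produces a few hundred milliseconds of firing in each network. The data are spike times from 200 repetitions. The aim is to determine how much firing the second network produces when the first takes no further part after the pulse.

Write the downstream response schematically as R = F(D + B). Here D is the direct axonal volley, B is later input from upstream bursts ignited by backward-traveling spikes, and F describes the downstream network, including its recurrent activity. We want F(D), so the treatment must remove B and preserve D.

Tetrodotoxin removes B by preventing action potentials. If it reaches the stimulated segments, D collapses too, and most responses disappear. Calculated counterflow may fail in axon-filled channels, and spontaneous downstream firing cannot expose the loss because it does not require D.

However, B depends on upstream excitatory synapses and D does not. Hence we apply 50 µM CPP and 50 µM CNQX upstream.

To protect F, raise the downstream fluid 2 mm, which by pressure = density × gravity × height difference gives about 20 Pa. Allow 20 minutes, then count spikes 10–300 ms after each pulse.

Few devices have been examined, so test the assumptions against baseline and sham recordings. Upstream bursts should be absent and R should remain near its former size.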